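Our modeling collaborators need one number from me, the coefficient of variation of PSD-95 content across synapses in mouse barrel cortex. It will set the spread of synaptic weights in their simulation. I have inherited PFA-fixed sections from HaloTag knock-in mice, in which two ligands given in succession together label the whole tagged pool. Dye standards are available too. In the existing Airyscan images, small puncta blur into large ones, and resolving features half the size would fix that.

The spread depends on capturing the faintest synapses as faithfully as the brightest. Gel expansion will separate them, but what keeps their dye in place? Only the protein does. The customary protease or SDS/heat step could let some of it escape, pushing small synapses below detection and adding variation that the model would treat as biology. How much would escape is unknown.

That step can go, because lightly anchored sections in the gel below double in size while intact. Nor should I reach for PBS out of fear of fourfold swelling, which belongs to softened tissue in more highly charged gels. Here pure water gives about the twofold I want.

My bench list is as follows.

1. Incubate sections in PBS with 0.033 mg/ml acryloyl-X for 60 minutes.
2. Make up 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide in PBS, with 20 µg/ml 4-hydroxy-TEMPO and 2 mg/ml each of TEMED and APS. Shake the sections in it on ice for 30 minutes.
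3. Cure in chambers at 37°C for 60 minutes.
4. Trim, then go directly to three 60-minute changes of pure water.
5. Secure each gel in a glass-bottom well with four spots of silicone grease and a coverslip.
6. Collect Airyscan volumes at about 57 × 57 × 230 nm with the 40×/1.2 water objective.
7. Align channels, outline synapses and remove local background. Convert each dye to concentration with standards imaged identically, then add them and integrate over each synapse.
8. Divide the standard deviation of those totals by their mean for each mouse.

Not every lab gets undamaged tissue in water, so I'll run a single section ahead of the others. I want to see no fissures or warping, landmarks about twice as far apart, and similar summed signal above background in the same anatomical region. Peak brightness won't tell me about retention, since the volume grows eightfold.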